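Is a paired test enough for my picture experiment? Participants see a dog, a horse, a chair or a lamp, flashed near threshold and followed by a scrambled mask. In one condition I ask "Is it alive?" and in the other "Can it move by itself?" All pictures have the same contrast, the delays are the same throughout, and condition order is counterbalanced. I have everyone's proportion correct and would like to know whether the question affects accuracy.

Write out the correct answer for each picture under both questions. Dog and horse are "yes" both times, and chair and lamp are "no", so your paired test is fine.

Matching each item's detectability matters when two questions group the items differently. The best-hidden pictures may then share an answer in only one task, making an apparently blank screen a clue for that task alone. Your groupings are identical, so any such clue is equally available in both. Keep your settings, and report the mean within-person difference with its confidence interval.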